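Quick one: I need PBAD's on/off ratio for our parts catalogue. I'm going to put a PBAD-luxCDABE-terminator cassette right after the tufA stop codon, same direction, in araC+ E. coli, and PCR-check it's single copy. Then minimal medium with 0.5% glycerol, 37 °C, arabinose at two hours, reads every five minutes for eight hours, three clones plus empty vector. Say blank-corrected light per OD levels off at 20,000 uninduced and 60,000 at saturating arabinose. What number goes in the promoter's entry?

Taken at face value, 60,000 divided by 20,000 gives an on/off ratio of 3. That would be remarkably poor for PBAD, which usually gives roughly a hundredfold induction or more in glycerol with AraC present.

The insertion site could explain it if transcription from upstream rivals PBAD's own output, and here it very likely does. tufA encodes EF-Tu and is among the most heavily transcribed genes in E. coli. Inserting directly after its stop codon, in the same direction, puts your cassette ahead of the native terminator, and your own terminator comes only after lux. Polymerases will therefore run from tufA into luxCDABE with or without arabinose. That adds light to both readings and crushes the ratio. For illustration, if readthrough supplied 19,800 units, PBAD itself would be going from 200 to 40,200, about 200-fold. All three clones would share the problem, and the empty vector has no lux to reveal it.

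So don't enter 3, which describes only this construct at this locus. These readings can't give you PBAD's ratio, because its true off level is buried in the background. Move the cassette to a quiet, neutral site with strong terminators on both sides, and build a promoterless lux control at the same site to confirm that background is low. Then repeat the induction and enter that ratio, along with the strain and medium.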